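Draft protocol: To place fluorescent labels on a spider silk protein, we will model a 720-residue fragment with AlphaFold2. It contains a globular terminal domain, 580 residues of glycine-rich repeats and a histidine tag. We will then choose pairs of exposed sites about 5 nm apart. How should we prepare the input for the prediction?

Comments: Most of this chain uses very few kinds of residue. Such sequence can come back nearly unmatched from a search, probably because biased matches are suppressed, and the predictor then has little to build on. ColabFold's default MMseqs2 search could thus leave your repeats as extended coil, making every site look exposed and exaggerating the distances. Jackhmmer can find hundreds of times more sequences and yield a consistent fold, although the evidence is limited.

1. Keep the repeats unmasked, and make a default alignment for comparison.
2. Run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits, starting with 50% coverage and 20% identity.
3. Count non-gap sequences per residue in both alignments, checking that the repeats gained depth.
4. Predict five models with eight ensemble passes.
5. Choose several label pairs from any recurring topology, treating their distances as hypotheses.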